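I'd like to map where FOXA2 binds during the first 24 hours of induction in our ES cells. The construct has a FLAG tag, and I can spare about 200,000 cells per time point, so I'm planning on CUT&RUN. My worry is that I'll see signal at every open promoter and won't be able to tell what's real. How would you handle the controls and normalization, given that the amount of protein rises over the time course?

I'd use anti-FLAG on uninduced cells as the main background control and normalize to a spike-in of foreign cells. Scaling to read depth or reads in peaks would flatten the real rise in binding. Your 200,000 cells will cover two reactions of about 80,000, plus ATAC-seq or a western.

1. Collect 0, 3, 6, 12 and 24 hours from at least two independent inductions, ideally three. Run FLAG and IgG at each point, because FOXA2 opens chromatin and the background can shift. Add FLAG on inducer-treated parental cells to reveal leakiness in your zero, and one H3K4me3 reaction as a positive control.

2. Mix in a fixed number of Drosophila cells, around 5 to 10%, before bead binding, and include an H2Av antibody. E. coli DNA in the stop buffer is simpler, but only corrects for later steps. Either way, count cells carefully.

3. Digest at 0°C for 30 minutes at most, timed identically, since overdigestion increases cutting at open promoters. Titrate the antibody around 1:100 on 24-hour cells so it isn't limiting at peak expression.

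4. Sequence about 10 million read pairs per sample and call peaks on fragments under 120 bp. Count over a merged peak set and give DESeq2 your spike-in size factors.

5. Trust reproducible peaks that exceed both IgG and the FLAG controls. Most should be distal, with central forkhead motif enrichment. Promoter peaks that also appear in parental cells are background, while motif-bearing sites that were closed at zero are your strongest evidence.

6. Measure FOXA2 at each point, but plot binding against protein level rather than dividing by it, because occupancy isn't linear. A low-dose 24-hour sample matching the six-hour protein level helps separate time from concentration. Stain a spare well too, since the rise may reflect more cells switching on.

Pilot 0 and 24 hours first. If promoters dominate, try the low-salt, high-calcium digestion, which limits diffusion of released nuclease complexes, and compare with a FOXA2 antibody.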